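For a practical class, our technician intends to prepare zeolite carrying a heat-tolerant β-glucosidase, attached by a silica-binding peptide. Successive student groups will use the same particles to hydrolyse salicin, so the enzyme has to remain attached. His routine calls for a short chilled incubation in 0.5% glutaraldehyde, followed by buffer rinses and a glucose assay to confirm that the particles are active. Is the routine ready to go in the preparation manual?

It needs two edits. That weak, chilled treatment leaves roughly half the enzyme elutable, and rinsing hides this because the peptide clings on in buffer. He should use 10% glutaraldehyde for 1.5 hours at 4 °C, which ends detectable elution. After washing, he should expose a sample to three five-minute changes of 1 M betaine (100 µL each, pH 6, room temperature) and assay liquid and particles, alongside an uncrosslinked sample. The manual should release particles for class when only the uncrosslinked sample gives up its enzyme.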